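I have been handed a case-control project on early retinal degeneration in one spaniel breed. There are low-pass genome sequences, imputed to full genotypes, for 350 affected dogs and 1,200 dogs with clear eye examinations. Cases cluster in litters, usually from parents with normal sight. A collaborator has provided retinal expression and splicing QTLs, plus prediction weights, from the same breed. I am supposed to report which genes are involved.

The routine pipeline would send additive GWAS statistics to S-PrediXcan and colocalization, but that treats carriers as having intermediate risk. Affected littermates from healthy parents look recessive to me. For a fully recessive allele at frequency q, dosage coding keeps roughly 2q/(1+q) of the chi-square, or 40% at q = 0.25. Sampling on disease will change that figure, but I could still lose loci.

The key decision is to carry recessive statistics all the way downstream. The dosage weights don't prevent this. A carrier can mis-splice some transcripts and see perfectly well, so the weights and the recessive test can point to the same haplotype.

1. I will fit three logistic mixed models with a genomic relationship matrix, coding reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. Minor allele and tested homozygote frequencies must exceed about 0.5%.
2. At each variant I will keep the recessive test with the smaller P value, negating 1/0/0 effects so that everything refers to the alternate allele.
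3. Where recessive peaks are stronger, those statistics go into both tools without thresholding. Loci that fit additively keep their additive statistics.
4. I will run S-PrediXcan for expression and splicing. It calculates Z = Σ w·z·σ(variant)/σ(prediction) from the weights w, GWAS scores z and standard deviations σ. Genes and intron clusters get separate Bonferroni corrections. Regressing disease on predicted expression would just make the test additive again.
5. Around peaks with P < 5×10⁻⁸, I will run coloc.abf in windows matched to the breed's linkage disequilibrium, retaining significant genes with PP.H4 above 0.8.
6. I will check that conditioning on the best colocalized variant erases the peak, then plot disease status and the molecular phenotype by genotype.

Support for this approximation is thin and comes from cattle. Picking the better coding inflates significance, and dosage correlations only approximate those between recessive tests. I will therefore examine inflation outside the peaks and report no gene without colocalization.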